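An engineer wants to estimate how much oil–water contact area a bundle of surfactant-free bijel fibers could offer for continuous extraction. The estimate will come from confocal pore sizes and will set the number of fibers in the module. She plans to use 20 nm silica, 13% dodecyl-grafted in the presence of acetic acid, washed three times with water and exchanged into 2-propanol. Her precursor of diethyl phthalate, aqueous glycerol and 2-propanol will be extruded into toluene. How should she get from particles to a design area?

First raise the washed aqueous dispersion to pH 8 with 0.1 M NaOH, before the exchange into 2-propanol. The reason follows from geometry. A domain of width d has surface proportional to d² and volume proportional to d³, so area per volume scales as 1/d. Washing alone leaves the silica near pH 3, giving d up to about 10 µm, while pH 8 gives roughly a tenth of that. Those regions therefore gain about tenfold in area. She should size the module from center-to-edge measurements on pH 8 fibers, allowing for their remaining aligned water cavities.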